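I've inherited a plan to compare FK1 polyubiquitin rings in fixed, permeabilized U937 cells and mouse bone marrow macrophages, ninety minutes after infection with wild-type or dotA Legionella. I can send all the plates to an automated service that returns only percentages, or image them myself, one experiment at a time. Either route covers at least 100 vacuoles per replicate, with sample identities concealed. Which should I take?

Observer bias would be the usual objection to doing it myself, but I'll be blinded. More important is that both routes call positives by how much they stand out, in two different interiors. When the surroundings glow, present things get recorded as absent, and a bare percentage can't tell me which happened.

FK1 stains the cytosol too, so bright U937 cells could pass for poor recruiters. Some labs see this masking and others don't. Usually both hosts can be scored intact, at roughly 55–80% for wild type.

I'll do the imaging myself, then, and inspect the first experiment's cytosol at identical, unsaturated settings. If wild type and dotA are plainly different in each host, I'll continue with intact cells. If cytosol conceals the wild-type rings, I'll mark that run as not reliably assessable and switch both hosts to staining vacuoles from postnuclear supernatants, making sure that the mouse score stays similar and dotA stays negative.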